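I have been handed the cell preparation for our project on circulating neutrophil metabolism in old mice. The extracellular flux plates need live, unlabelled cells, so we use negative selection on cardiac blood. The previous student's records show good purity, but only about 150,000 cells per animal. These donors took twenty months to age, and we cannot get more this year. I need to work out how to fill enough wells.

Most people would first pool more bleeds and add a slow spin to clear platelets. But mouse neutrophils often have platelets stuck to them, and those pairs survive spinning and are probably discarded by the kit. I will check for CD41 on Ly6G-positive cells. If it is common, I will seek approval to deplete platelets with anti-GPIbα, about 2 µg/g intravenously, several hours before bleeding. That might double or triple my harvest. The evidence is slim, so I will first compare recovery, activation and metabolic readings against isotype-treated controls in spare mice.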